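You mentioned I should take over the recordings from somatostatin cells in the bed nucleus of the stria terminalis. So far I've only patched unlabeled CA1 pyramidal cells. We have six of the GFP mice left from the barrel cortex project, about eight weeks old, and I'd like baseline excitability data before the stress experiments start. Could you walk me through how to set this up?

First find out which GFP line those mice are. Barrel cortex lines such as GIN and X94 use a Gad1 promoter and may label few BNST cells, or the wrong ones. Perfuse one and check GFP against somatostatin staining or Sst in situ, with cortex as a control. If labeling is sparse or mismatched, use the rest for practice and get Sst-IRES-Cre crossed to Ai14. Your baseline must come from the line you will stress.

Cut 300 µm coronal slices in cold sucrose around bregma +0.3 to 0.0 mm, recover for 30 minutes at 32 to 34°C, then rest them for 30 at room temperature. Stick to one subregion, such as the oval nucleus, above the anterior commissure and medial to the internal capsule.

These cells are smaller and higher in resistance than CA1 pyramids, so use 4 to 6 MΩ pipettes, gentle suction and potassium gluconate with 0.2% biocytin. At 30 to 32°C with synaptic blockers, measure resting potential, then give 1 s steps from −60 to +150 pA in 10 pA increments from −70 mV. Keep access below 25 MΩ.

Aim for three or four cells from each of five or six mice. Keep sex, housing and time of day consistent, and still run unstressed controls alongside the stress cohort, since handling alone can affect BNST.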